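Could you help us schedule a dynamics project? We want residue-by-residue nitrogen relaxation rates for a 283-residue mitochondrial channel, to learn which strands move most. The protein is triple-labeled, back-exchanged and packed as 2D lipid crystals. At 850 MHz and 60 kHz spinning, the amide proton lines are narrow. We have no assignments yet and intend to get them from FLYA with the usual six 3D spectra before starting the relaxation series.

Reserve time for two more assignment spectra before you commit any to relaxation. With only the usual six, you could have about three quarters of the channel unassigned, leaving too few rates to compare strands. The likely trouble is that so many residues share similar amide and carbon shifts that each has several plausible neighbors.

Start with (H)CANH and briefly test the sensitivity of the longer experiments. If it permits, supplement the six with 4D (H)COCANH and (H)(CO)CACONH, perhaps sampled nonuniformly. These tie each amide to its own CO/CA pair and to the preceding one. Alternatively, record 3D (H)N(CA)(CO)NH and (H)N(CO)(CA)NH to identify the nitrogen on either side. Finish both halves of whichever pair you pick.

Define the experiments in FLYA, perform ten runs, and keep shifts that agree in at least eight. Coverage may roughly double and then flatten. Experience is limited, so look for that plateau using subsets of your lists. Then confirm and extend the stretches by hand, and fit rates only for resolved, verified peaks.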